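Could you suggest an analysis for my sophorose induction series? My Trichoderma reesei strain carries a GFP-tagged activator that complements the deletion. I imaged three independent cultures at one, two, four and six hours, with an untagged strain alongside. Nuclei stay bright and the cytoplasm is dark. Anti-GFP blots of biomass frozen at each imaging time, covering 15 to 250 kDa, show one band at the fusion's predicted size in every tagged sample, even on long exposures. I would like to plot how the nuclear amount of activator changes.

Most people would start by outlining the nuclei and measuring their background-subtracted fluorescence, and that is the right choice here.

Brightness misleads when a factor is degraded but its protease-resistant GFP survives, apparently staying in the nucleus. That would show up on a time-matched blot as smaller bands, especially near 27 kDa. Your blots cover that region at every imaging time and show only full-length fusion, so you can go ahead with the images.

1. Confirm that illumination, exposure, gain and objective were the same throughout. Exclude saturated images, since clipped pixels hide differences.
2. Subtract the camera offset and correct uneven illumination. Correct for bleaching if you exposed the same fields repeatedly.
3. Outline the nuclei, using an independent nuclear marker if you have one. Otherwise apply one rule to all images and check by eye that it captures dim nuclei too.
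4. Estimate background, including autofluorescence, from the untagged strain at the same time point.
5. For each nucleus, calculate the corrected signal as summed intensity minus the product of pixel count and mean background per pixel. Use the same focal depth or stack coverage throughout.
6. Average the nuclei within each culture, sampling comparable regions of several hyphae. Your sample size is three, because nuclei from one culture are not independent replicates.
7. Divide each culture's values by its one-hour value. Plot all three curves with their mean, and analyze the unnormalized values with a test that allows for repeated sampling of each culture.

New GFP takes roughly 30 minutes to mature, so expect the signal to lag a little during any rapid rise. Label the axis as relative nuclear fluorescence, show the existing blot beside the plot, and interpret the curve as a reasonable measure of nuclear activator over these six hours.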